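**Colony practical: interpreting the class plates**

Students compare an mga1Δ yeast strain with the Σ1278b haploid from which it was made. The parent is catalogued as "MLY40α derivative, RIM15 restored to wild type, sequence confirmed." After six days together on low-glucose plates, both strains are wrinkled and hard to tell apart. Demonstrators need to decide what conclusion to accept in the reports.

Marking this as a failed experiment would reject a sound result. Deleting MGA1 removes much of the structure in original MLY40α because that stock also has a RIM15 nonsense mutation. Our parent was repaired, so the usual reading holds.

1. Have students score coded plates, because expectation can create small differences.
2. Compare the knockout directly with the repaired parent, since they match in mating type and ploidy.
3. Accept "little or no effect under these conditions" when scores overlap. That is expected with functional RIM15, and no further cross is needed.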